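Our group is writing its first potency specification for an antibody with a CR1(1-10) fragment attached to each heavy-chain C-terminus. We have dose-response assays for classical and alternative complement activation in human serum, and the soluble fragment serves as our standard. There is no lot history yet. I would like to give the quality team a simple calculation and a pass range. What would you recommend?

Give each pathway its own pass range. Start at about 4-15 times the standard's potency for the alternative pathway and 1-3 times for the classical. Good material should fall near 6-12 and two, respectively. The extra alternative-pathway potency probably comes from both fragments engaging clustered C3b, so a single range based on having two fragments would fail sound lots and admit damaged ones.

Have the team calculate R = IC50(standard) / IC50(fusion) from molar concentrations of intact protein. The paired curves should share a plate and serum dilution and reach both plateaus.

Tell them to review the two answers together. An alternative-pathway R that drops to 1-3 suggests clipping, regardless of a classical pass. A fall in both suggests inactivation or an overstated concentration. An excessive R may reflect degraded standard, aggregates or a concentration mistake.

These opening ranges rest on judgment and one protein family. As independent runs of verified lots accumulate, reset each to mean log R plus or minus three standard deviations. Confirm the pattern with hemolysis, and assay target binding separately.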